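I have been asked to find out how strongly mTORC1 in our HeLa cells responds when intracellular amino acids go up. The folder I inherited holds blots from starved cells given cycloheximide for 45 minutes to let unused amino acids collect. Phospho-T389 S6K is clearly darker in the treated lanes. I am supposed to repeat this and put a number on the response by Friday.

Before I quantify anything, what else changes in those 45 minutes? The cells stop replacing unstable proteins, including NPRL2, a subunit of the GATOR1 complex that holds mTORC1 down during starvation. If its half-life is about 15 minutes, only an eighth remains at harvest. I could be crediting amino acids with the effect of losing an inhibitor. That half-life applies to tagged, overexpressed protein, and the loss is not proven to drive activation, so I cannot calculate a correction.

I will supply the amino acids myself. After 50 minutes of starvation with dialyzed serum, half the dishes will get a warm, pH-neutral mixture, glutamine included, that restores normal medium concentrations. The others will get a mock addition, with serum and glucose unchanged throughout. Ten minutes later I will lyse both sets and compare phospho-T389 divided by total S6K.

Friday's number will come from that comparison. Without a time course of NPRL2, amino acids and phosphorylation in our cells, I can label the inherited blots only as a response to translation inhibition.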